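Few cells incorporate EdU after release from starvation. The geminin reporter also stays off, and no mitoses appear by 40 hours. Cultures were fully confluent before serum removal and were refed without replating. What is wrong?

Your cells are most likely still contact inhibited. Serum alone releases a confluent monolayer poorly, and with EdU, geminin and mitosis all negative, the arrest is probably real.

1. Crowding is the first thing to fix. Replate at 1:3 or 1:4 into complete medium at release, or seed so that cultures are only 30 to 50% confluent when you remove serum. The latter is better for timing because cells needn't reattach.

2. Starvation may have been too harsh. Long arrest deepens quiescence, and some lines tolerate zero serum badly. Try 0.1 to 0.5% serum for 24 to 48 hours.

3. The release medium may be weak. Use fresh medium with 10 to 20% serum from a lot that supports good growth.

To separate these, refeed one confluent starved well in place, split its twin into the same medium, and refeed a third that was starved while sparse. Keep about 1 µM EdU present and fix at 30 hours, with growing cells as a staining control. Rescue by splitting points to density. For a quicker look, scratch a monolayer before refeeding and look for labelling along the wound.

If even sparse cells stay arrested after gentler starvation and fresh serum, test for mycoplasma and thaw an earlier passage, as the culture may be senescent.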